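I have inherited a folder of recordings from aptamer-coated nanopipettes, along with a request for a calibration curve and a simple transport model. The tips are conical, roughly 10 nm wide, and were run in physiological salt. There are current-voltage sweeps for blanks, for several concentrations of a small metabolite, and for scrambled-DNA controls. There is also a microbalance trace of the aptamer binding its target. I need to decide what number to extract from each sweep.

These curves arise from ions passing through a charged, permeable DNA lining in a cone, which conducts better in one direction. Binding changes the lining's thickness, so I must consider both its charge density and its permeability.

My instinct is to extract the biggest current. But a thinner lining has denser charge, which boosts that current, and presumably slower ions, which take the boost away. In the poorly conducting direction, both changes push downward. That is where my signal should be.

I will locate the low-current branch, normally at positive bias, and extract the fractional change from blank near 0.5 V. If the microbalance frequency rises, I expect contraction and a falling current. Expansion would give a rising one. I will let the standards define the working range without forcing an isotherm.

For thickness going from h0 to h, my model needs charge density ρ = ρ0·h0/h and layer diffusivity D = D0·h/h0. Charge alone would underpredict the response. The second scaling is an assumption, so I expect only qualitative agreement. Finally, I will check that the controls and the high-current branch stay nearly flat.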